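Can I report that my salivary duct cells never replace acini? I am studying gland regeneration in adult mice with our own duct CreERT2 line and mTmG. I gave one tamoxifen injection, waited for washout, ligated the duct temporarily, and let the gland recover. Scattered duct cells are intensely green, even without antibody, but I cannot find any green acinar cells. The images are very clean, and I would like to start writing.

A green cell appears when CreERT2, during its brief active window, recombines the reporter in that cell or an ancestor. Progenitors that escape recombination leave unlabeled descendants. Your intense signal shows that recombined cells are easy to see, but not that many recombined.

Even at the same Rosa26 locus, reporters can differ more than tenfold in this respect. With Wnt2-CreERT2 in embryonic lung, the fainter R26R-EYFP marks many more cells than mTmG, which can miss capillary descendants while lighting up larger vessels. The evidence is narrow and the mechanism unknown, so you need to find the ranking for your own line.

1. Compare reporters before excluding anything. Cross driver heterozygotes to EYFP/mTmG mice, and give driver-positive littermates the same dose and injury.
2. Use flow cytometry to measure EYFP-positive or GFP-positive cells as a fraction of live gland cells. Divide the EYFP fraction by the GFP fraction within each of several litters. Expect variation, and do not use this ratio as a correction factor.
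3. If possible, repeat in mice carrying both reporters. You will need spectral cytometry or dedicated GFP/YFP filters.
4. Stain thick sections with anti-GFP and search by confocal microscopy for rare acinar clusters. Use single-reporter glands, because the antibody recognizes both proteins.
5. For each reporter, divide labeled cells positive for an acinar marker, such as MIST1, by all labeled cells.
6. Confirm any new fate with another marker, such as AQP5. Check that acini do not already express the driver at induction, and include injured mice given no tamoxifen to test for leak.

The gap should narrow if your induction approaches saturation. Even so, the labeled fraction of acini is a minimum contribution and leaves room for other sources.

If you must submit now, write: "We detected no acinar labeling, although incomplete reporter recombination could conceal a ductal contribution."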